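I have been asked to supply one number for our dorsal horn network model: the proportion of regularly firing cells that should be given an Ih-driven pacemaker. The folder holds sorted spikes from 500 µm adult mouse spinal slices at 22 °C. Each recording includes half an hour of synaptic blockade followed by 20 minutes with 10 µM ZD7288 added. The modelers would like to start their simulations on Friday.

Twenty minutes is very short for half a millimeter of cool adult tissue. ZD7288 can need 70–90 minutes there to remove nearly all Ih, so some apparently resistant cells may just be incompletely blocked. If I pass along that count, the model could have too few Ih pacemakers. I cannot rescale it, because I do not know how partial block translates into firing.

I need new recordings with 90 minutes of drug and the synaptic blockers maintained. Among regular units still active under synaptic blockade, I will count those whose rate in minutes 85–90 is at most 20% of their predrug rate. Equally long vehicle runs and waveform checks will help me exclude rundown and lost units.

The evidence for that timing is slim, so I will also request a few voltage-clamp recordings at our depth, temperature and flow. The time when 1 − Ih(t)/Ih(baseline) flattens near one will set our final exposure.

For Friday, I will label the existing proportion a probable underestimate and ask the modelers to explore higher values.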